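A mouse that seems to repeat its mistakes is easily judged unable to learn from them. But inattentive runs of choosing one side can dominate its error record, concealing a tendency to switch when it is paying attention.

Fly brains invite a similar misjudgement. Measured by standard anatomical compartments, the sexes look much alike, because the strongly male-enlarged regions don't follow those boundaries. Both summaries blend parts that behave differently.

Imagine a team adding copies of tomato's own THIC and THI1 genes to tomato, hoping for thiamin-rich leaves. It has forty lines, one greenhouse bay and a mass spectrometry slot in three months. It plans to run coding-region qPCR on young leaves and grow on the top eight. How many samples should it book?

The booking rests on a cull made from a blended figure, and blending flattens real differences. Native transcripts, like the inattentive trials, could offset the signal of interest, sending productive lines to the compost.

This is only a suspicion in tomato. In Arabidopsis seedlings, however, free thiamin can increase over tenfold while both transcript totals look normal, seemingly because native THIC and even riboswitch-free THI1 are turned down.

The team should first test all forty with transgene-specific primers, and then book replicated measurements of thiamin and each of its phosphates for every expressing line, plus wild type. High thiamin in lines with ordinary totals would expose the masking. Until those results arrive, it should reserve capacity for all forty.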